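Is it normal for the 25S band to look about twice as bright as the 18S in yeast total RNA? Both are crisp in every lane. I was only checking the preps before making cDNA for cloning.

Yes, that is normal. The two rRNAs are present in equal numbers, but 25S is nearly twice as long (about 3.4 kb against 1.8 kb), so it binds about twice as much dye. Crisp bands at that ratio indicate intact RNA, so go ahead with the cDNA.

About 1 µg of total RNA in a 20 µl reaction with oligo(dT) is a good start, followed by 1 to 2 µl in a proofreading PCR. If your gene has an intron, treat with DNase first and include a no-RT control so that you don't clone the genomic copy.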